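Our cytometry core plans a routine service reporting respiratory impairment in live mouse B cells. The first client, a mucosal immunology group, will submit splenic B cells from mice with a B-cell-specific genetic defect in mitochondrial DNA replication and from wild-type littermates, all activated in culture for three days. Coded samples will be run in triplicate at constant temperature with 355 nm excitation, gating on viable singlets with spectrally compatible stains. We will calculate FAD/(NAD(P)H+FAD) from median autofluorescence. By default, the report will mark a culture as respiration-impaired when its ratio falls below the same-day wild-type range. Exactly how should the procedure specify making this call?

The default rule assumes that a respiratory block accumulates fluorescent NADH and reduces flavins to their dim form, lowering the ratio. That is sound for acute inhibition. These cells, however, spend three days growing and dividing with defective mitochondrial DNA replication, which gives them time to adapt.

Mitochondrial DNA depletion removes respiratory chain subunits, but the fluorescent flavoproteins are nuclear encoded and can accumulate if mitochondrial mass increases in compensation. Meanwhile, lactate production reoxidizes cytosolic NADH, and the sizes of the NADH and NADPH pools can change. Altered activation and cell size also affect both signals. An impaired culture could therefore have a lower, unchanged or higher ratio, and the stated facts do not establish which. Laboratories report mixed results on whether chronic defects raise it. Viability gating removes the misleading fluorescence of dead cells, but may also leave the least affected survivors.

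At the cytometer, constant temperature, coding, compatible stains and same-day controls deal with most technical variation. Excitation at 355 nm reaches both fluorophores, although the long emission tail of NAD(P)H enters the flavin channel. At fixed settings, this mainly compresses differences. Triplicates improve precision without establishing what a shift means.

At reporting, a one-sided rule would pass every impaired culture whose ratio rose. It would also flag healthy ones, since with five wild-type mice another normal mouse falls below their range one time in six. Making the rule two-sided would catch upward shifts, but would still not show that respiration had changed.

The default thus carries a real risk of calling the client's most defective cultures normal, and should not be adopted. The procedure should report the ratio and both channel medians as differences from same-day wild type, with confidence intervals using mice as replicates, describing a shift in either direction as altered autofluorescence. It should call respiration impaired only when matched day-three cultures show reduced mitochondrial oxygen consumption per viable cell, until such paired measurements establish a direction and cutoff for this model.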